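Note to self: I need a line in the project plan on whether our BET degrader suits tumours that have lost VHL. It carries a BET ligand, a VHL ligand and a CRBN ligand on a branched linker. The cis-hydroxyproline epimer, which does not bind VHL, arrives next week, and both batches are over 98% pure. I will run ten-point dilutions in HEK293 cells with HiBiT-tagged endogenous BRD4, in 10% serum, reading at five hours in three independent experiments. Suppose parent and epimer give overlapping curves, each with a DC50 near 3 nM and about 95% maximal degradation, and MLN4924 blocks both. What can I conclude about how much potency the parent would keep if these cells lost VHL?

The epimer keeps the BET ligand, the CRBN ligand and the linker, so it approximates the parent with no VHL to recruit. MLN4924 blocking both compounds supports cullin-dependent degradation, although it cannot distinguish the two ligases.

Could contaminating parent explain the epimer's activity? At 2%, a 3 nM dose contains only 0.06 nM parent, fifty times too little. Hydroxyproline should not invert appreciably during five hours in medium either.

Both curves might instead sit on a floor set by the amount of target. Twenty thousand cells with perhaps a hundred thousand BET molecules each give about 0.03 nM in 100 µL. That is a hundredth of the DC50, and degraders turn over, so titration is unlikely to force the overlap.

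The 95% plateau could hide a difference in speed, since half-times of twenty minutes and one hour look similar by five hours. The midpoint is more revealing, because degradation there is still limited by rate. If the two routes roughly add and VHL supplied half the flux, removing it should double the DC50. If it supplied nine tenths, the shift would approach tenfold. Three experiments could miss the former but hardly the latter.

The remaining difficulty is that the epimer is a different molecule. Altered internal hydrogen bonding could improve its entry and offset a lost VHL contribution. Can I put a ceiling on that compensation? In the simple additive picture, the epimer's relative potency is its relative intracellular exposure multiplied by CRBN's share of the parent's activity. Overlap tells me only that this product is near one. Equal exposure with CRBN doing everything would fit, and so would fivefold higher exposure with CRBN doing a fifth. I have one measurement and two unknowns.

Structural similarity supplies no dependable bound, because permeability, efflux and serum binding can all depend on conformation. I cannot work out whether this epimer gets in better, or by how much, but the risk is enough to prevent a numerical forecast. The way round it is to hold the molecule fixed and remove the ligase.

I will write that retained potency after VHL loss is undetermined, and that a substantial fall remains possible despite the overlapping curves. The deciding experiment is the parent's dose response in the reporter line and a matched VHL knockout. I will include the epimer in the knockout, where greater potency than the parent would expose an advantage unrelated to VHL. I am confident in withholding a figure until then, and the plan will not yet claim suitability for VHL-deficient tumours.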